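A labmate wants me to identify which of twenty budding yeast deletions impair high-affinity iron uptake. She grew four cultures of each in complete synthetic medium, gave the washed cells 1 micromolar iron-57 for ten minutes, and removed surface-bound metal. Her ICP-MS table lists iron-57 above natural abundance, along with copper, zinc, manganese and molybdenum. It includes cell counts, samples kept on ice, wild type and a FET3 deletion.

Rank the strains by the iron they took up; that is all I need here. I would look to high molybdenum, alongside low Fe or Cu, if I had only total element contents from well-fed yeast, where iron can look normal despite defective uptake. But she measured a ten-minute isotope pulse, which reports entry directly. I'll subtract the ice controls, divide excess iron-57 by cell number and time, and compare the replicates with wild type. Provided the FET3 deletion reads low, strains with reproducibly low rates go on her list.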